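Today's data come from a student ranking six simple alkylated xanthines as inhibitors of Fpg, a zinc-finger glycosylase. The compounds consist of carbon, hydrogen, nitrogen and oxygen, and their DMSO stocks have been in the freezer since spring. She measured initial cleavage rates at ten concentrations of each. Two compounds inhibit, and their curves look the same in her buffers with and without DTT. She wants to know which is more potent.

Can she take those curves at face value? With a thione such as 2-thioxanthine, we would hesitate. It can form a disulfide in DMSO, and that disulfide can oxidise the cysteines holding the enzyme's zinc. The apparent potency then reflects how much disulfide has accumulated in the tube. Since equimolar DTT protects only weakly, we would need to check the stock, follow zinc release and include excess TCEP.

But look at the elements in her compounds. There is no sulfur, so no length of storage can turn them into disulfides. She can go ahead with the ordinary analysis.

Divide each initial rate by the rate with the same amount of DMSO alone. Fit the remaining fraction to 1/(1 + ([I]/IC50)^h), where [I] is the inhibitor concentration and h is the Hill slope. Keep enzyme, substrate and incubation time the same throughout, and obtain confidence intervals from independent repeats. If the values clearly differ, the compound with the lower IC50 is the more potent under her conditions.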